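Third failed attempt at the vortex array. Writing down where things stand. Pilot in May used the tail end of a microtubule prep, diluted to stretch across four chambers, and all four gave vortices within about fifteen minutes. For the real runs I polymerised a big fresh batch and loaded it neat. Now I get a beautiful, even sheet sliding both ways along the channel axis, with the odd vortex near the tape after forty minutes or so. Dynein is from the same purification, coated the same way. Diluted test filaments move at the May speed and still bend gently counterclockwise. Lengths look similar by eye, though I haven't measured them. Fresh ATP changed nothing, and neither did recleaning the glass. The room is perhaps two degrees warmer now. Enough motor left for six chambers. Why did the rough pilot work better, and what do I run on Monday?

My best bet is that I'm loading too many microtubules. The pilot was diluted, and a crowded carpet can hold filaments in line so firmly that their gentle counterclockwise bend never builds into vortices. Normal speed and curvature clear the dynein and make the two degrees an unlikely cause.

Alignment during loading comes second, since the sheet follows the channel axis and neat stock would shear into line more readily. Length is third, because an old prep can differ more than I'd see by eye. I'll measure a hundred filaments each from the May and current movies, which costs no motor.

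On Monday I'll run three chambers at 1:3, 1:10 and 1:30, shifting the series to bracket May's dilution if I can reconstruct it. I'll load slowly, keep binding time and washes identical, photograph coverage before ATP, and film mid-channel for forty minutes. If density is the cause, the sheet should give way to vortices, then to scattered gliders.

If one dilution works, two more chambers repeat it and the last gets neat stock as a same-day control. If I jump straight from sheet to scattered filaments, I'll try in between. If axial alignment survives dilution, chamber four becomes an open well filled from above. The last two then get filaments matched to May's lengths, at May's temperature.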